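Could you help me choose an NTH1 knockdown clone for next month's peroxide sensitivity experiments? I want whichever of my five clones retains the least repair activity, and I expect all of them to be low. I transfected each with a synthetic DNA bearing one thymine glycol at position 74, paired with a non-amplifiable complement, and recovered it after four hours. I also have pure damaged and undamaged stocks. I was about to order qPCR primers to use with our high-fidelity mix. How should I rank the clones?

First lower the background, because read-through with flanking primers could make your weakest clones indistinguishable. Order a primer whose penultimate A faces position 74 and whose 3′ base faces 73. Replace the high-fidelity mix with non-proofreading Taq. Expect damaged DNA to lag by around five or six cycles, whereas proofreading would leave about one. The best endpoint may vary with sequence, so check neighboring ones on your stocks.

Normalize to a lesion-free amplicon on the substrate and to the undamaged control, giving f = 2^(−ΔΔCt). Rank passage-matched clones by (f − b)/(1 − b), with b measured on untreated damaged stock.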